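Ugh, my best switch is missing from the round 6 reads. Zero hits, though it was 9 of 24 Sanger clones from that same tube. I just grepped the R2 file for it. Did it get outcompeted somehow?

Probably not. R2 usually reads the opposite strand, so grep for the reverse complement of your switch, or search R1 for the sequence as written. At 9 of 24 clones from the same tube, it should make up very roughly a third of the reads, and no selection happened between the two measurements.

Use a distinctive stretch of about 20 bases from the variable region, since a full-length query fails if the read is too short or has a single error. Make sure it's uppercase, with T instead of U, and use zgrep if the file is gzipped. The easiest route is seqkit grep with the -s and -i flags and your stretch after -p, which searches both strands. Adding -m 1 allows a mismatch. Try both files, as ligated adapters can give you mixed orientations.

If you still get nothing, search for a constant region as a positive control. If that fails too, the problem is the search or the file, bearing in mind that primers may have been trimmed. If it works, count the most abundant sequences and compare them with your Sanger clones. A near match suggests a base-calling error in your query, while none of your clones appearing suggests a sample or index mix-up. If only this switch is missing, check the untrimmed, unfiltered reads before remaking the sequencing library.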